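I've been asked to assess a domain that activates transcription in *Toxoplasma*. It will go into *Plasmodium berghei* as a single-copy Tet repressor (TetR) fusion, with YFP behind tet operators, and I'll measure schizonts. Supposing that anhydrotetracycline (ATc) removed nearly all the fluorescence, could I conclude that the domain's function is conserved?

I'd be comparing an entire protein on the DNA with nothing there, which lumps generic effects in with specific ones. I remember that flies overexpressing a protein in clock cells can shift their daily activity even when the protein is irrelevant, possibly from the load of producing it. My generic ingredient is TetR, which ATc also releases, so I might announce conservation for a domain that contributes nothing.

TetR can activate such a reporter by itself in *P. berghei*. I could therefore write only that expression is ATc-repressible and the domain's contribution undetermined. To say more, I'll need a single-copy TetR-only line matched for locus, promoters, reporter and protein level, and my untreated fusion must significantly exceed it across independent experiments.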